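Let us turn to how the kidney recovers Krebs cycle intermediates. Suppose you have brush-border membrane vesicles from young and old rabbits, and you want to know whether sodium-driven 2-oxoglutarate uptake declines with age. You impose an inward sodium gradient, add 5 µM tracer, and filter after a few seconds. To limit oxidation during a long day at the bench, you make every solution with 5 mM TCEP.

Now consider what the carrier encounters. For each molecule of substrate, with its two carboxylates, there are a thousand molecules of TCEP, each with three. You may object that TCEP is too big, but a site can grip two flexible arms and leave the remainder in water. Both age groups could read close to background.

For simple competition, the fraction of activity left is (Km + S)/(Km(1 + I/Ki) + S), where S is substrate, I is additive and Ki is its inhibition constant. Imagine a feeble Ki of 1 mM. With substrate well below Km, you would keep only about a sixth of your signal.

So presume that a millimolar ingredient with your substrate's binding groups inhibits. Drop it if you can. If you need protection, begin with β-mercaptoethanol or no more than 0.5 mM TCEP. Titrate against reductant-free vesicles, subtract blanks, keep pH, sodium and potassium equal, and accept only a dose that preserves the initial rate. Our knowledge here comes from one bacterial protein, which is why you check the kidney carrier yourself.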